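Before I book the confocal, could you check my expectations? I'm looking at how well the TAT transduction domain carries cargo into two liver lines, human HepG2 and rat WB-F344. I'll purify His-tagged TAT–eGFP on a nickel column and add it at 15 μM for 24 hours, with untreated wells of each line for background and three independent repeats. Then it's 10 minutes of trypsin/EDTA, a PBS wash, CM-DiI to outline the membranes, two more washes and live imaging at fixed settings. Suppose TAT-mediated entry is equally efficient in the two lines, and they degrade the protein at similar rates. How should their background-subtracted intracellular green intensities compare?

They should be about equal, comparing mean intensity per unit of cell area so that cell size doesn't skew things. Equal entry and similar degradation give similar accumulation, trypsin strips most surface-bound protein, and your untreated wells remove each line's autofluorescence.

I did wonder about eGFP getting in by itself, since 15 μM for 24 hours allows some fluid-phase uptake. But eGFP binds cells poorly, whereas TAT concentrates it on the membrane and typically raises uptake severalfold or more. That smaller contribution occurs in both lines and would have to differ greatly between them to shift the comparison much. Expect a ratio near one, within the scatter of your three repeats.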